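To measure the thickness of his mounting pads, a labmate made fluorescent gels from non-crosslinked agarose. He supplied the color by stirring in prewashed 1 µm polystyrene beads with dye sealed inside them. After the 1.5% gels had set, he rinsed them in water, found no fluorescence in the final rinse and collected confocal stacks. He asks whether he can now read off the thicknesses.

Rinsing until the water is clean is customary, but it can miss unreacted dye retained after covalent labeling of agarose. That situation calls for DMSO dissolution, acetone precipitation, an overnight acetone soak and a photobleaching check. Here, however, the dye came sealed inside washed beads too large to move through the gel. No soluble dye was added, so his rinse is sufficient. He should locate the top and bottom of the bead-filled layer, apply his usual axial calibration and report the thicknesses.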